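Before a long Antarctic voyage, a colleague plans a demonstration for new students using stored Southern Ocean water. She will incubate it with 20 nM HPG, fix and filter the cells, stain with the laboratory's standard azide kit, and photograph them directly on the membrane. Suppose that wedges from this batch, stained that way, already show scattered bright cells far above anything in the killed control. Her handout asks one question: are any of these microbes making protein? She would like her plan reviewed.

Standard azide with imaging on the membrane is the routine approach, and its weakness is that it misses active cells. In Southern Ocean communities it picks up about half as many as picolyl azide with copper protectant, and in aged seawater the membrane gives around three times the background of glass. Anyone measuring an active percentage in such water should click unembedded filters with the full picolyl mixture and transfer the cells to gelatine-coated slides.

Her handout, though, asks only whether any cells are active, and her existing stain already separates some clearly from the killed control. Finding more positives would leave the answer unchanged. The plan is sound, and she can run it as follows.

1. Divide the water into live and control bottles. Kill the control with fixative before adding HPG, so that it shows how cells look without incorporation.
2. Add 20 nM HPG to both, incubate them under identical conditions, and fix the live sample at the end.
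3. Collect the cells on polycarbonate filters, rinse them, and cut a wedge from each, marking which is which.
4. Prepare the standard azide mixture freshly according to the kit instructions. Click both wedges in the dark for the same length of time, without embedding them.
5. Wash away unbound dye, counterstain with DAPI, and mount the wedges cell-side up in antifade medium.
6. Photograph several fields from each wedge at one fixed exposure, and display the images with identical contrast settings.
7. Have the students match the bright spots to DAPI-stained cells and compare them with the killed preparation.

Cells that clearly outshine the control justify the conclusion that some members of the community were making protein. She should go ahead with the kit she already has.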